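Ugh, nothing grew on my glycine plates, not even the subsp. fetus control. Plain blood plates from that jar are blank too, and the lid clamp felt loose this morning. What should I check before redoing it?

The jar almost certainly leaked. With the plain plates blank too, the run says nothing about your glycine medium or isolates.

Tighten or replace the clamp, and check the O-ring, rim and any valves, or just use another jar. Make sure the sachet is in date, microaerobic and sized for the jar, and seal the lid promptly after opening it. Confirm the incubator is at 37°C.

Start from fresh 48 hour cultures, going back to frozen stocks if your source plates have sat in air. Growing them in the repaired jar tests the seal before you use more glycine plates.

On the rerun, put a duplicate control plate in a second jar. If only that grows, the first jar is still faulty. If neither does, suspect the inoculum, sachets or blood agar.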